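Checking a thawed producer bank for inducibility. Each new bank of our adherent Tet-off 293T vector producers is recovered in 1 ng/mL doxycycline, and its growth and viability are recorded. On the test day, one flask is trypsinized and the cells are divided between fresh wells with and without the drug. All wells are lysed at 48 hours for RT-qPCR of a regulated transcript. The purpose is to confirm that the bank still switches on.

Use the standard wash for this assay. Rinsing is omitted in production vessels because it tends to reduce a week's yield, probably by disturbing the attached layer. Here the cells have already been deliberately detached and will settle afresh for a single reading, so there is no established layer to preserve.

1. Quench the trypsin with doxycycline-free complete medium and pellet the cells gently. This lets you remove the enzyme along with most of the leftover drug.
2. Resuspend in the same medium and pellet again to minimize carryover into the induced wells.
3. Count the cells and seed equal numbers in replicate wells, so that density does not confound the comparison.
4. Restore 1 ng/mL doxycycline to half the wells. These provide a repressed baseline from identically handled cells.
5. Lyse at 48 hours and treat the RNA with DNase, since integrated DNA could otherwise contribute signal.
6. Normalize to a reference transcript to correct for input, and compare the fold induction with the bank's acceptance limit.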